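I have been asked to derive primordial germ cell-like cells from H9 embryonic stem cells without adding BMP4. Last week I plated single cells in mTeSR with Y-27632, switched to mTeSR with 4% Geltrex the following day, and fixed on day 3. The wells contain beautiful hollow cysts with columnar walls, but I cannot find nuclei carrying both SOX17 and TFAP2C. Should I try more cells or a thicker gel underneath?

Add the Geltrex 2 hours after plating. A day's delay steers cultures towards epiblast-like cysts, which yours resemble, or amniotic tissue, and adjusting density or gel thickness will not recover the germ cell-like cells. With early matrix, amnion-like cells appear first and induce that fate in adjacent cells.

For the repeat, use dishes coated with 1% Geltrex for an hour or more at 37°C. Plate 30,000 cells/cm² in mTeSR plus 10 µM Y-27632 at 09:00. At 11:00, carefully change to mTeSR into which you have cold-mixed 4% (v/v) Geltrex, again with 10 µM Y-27632. Removing the ROCK inhibitor is now a separate step, done at 09:00 the next morning. That feed and every daily feed afterwards should contain 4% Geltrex.

Successful wells will look untidier than last week's, with irregular cysts making up roughly two thirds of colonies on day 3. Shape is only a hint, so stain for TFAP2C, SOX17 and NANOG together. Expect a few percent of all cells to carry the three markers.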